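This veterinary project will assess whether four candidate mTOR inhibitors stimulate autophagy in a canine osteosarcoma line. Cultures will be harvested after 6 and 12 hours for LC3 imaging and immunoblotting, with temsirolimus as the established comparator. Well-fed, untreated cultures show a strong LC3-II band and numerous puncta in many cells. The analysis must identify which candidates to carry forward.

We will define a hit only after learning how temsirolimus shifts LC3 in these cells at each time point. The strong baseline may reflect rapid autophagic turnover. In that state, mTOR inhibition can accelerate autophagosome disposal enough to shrink the LC3 pool, and selecting for the largest increase could discard the compounds we want. Support for this effect is limited to a high dose in a renal carcinoma line, so the direction in dog cells must be measured.

Three independent comparator experiments will supply the expected treated-to-vehicle ratios. Every compound will be tested with and without chloroquine, alongside vehicle and chloroquine alone, with viability recorded. Chloroquine alone must cause accumulation for an experiment to count.

Where the comparator reduces puncta and LC3-II, a hit must do likewise, lose that effect under chloroquine, and suppress phospho-S6 in chloroquine-free wells. Where it raises them, we will require a rise with phospho-S6 suppression. We will claim increased autophagosome formation only if actin-normalised LC3-II is higher with compound plus chloroquine than with chloroquine alone, since the punctate percentage saturates.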